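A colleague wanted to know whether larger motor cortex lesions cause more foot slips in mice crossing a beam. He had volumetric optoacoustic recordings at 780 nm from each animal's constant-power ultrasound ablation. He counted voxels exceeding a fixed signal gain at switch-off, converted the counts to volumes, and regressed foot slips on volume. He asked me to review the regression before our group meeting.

At this wavelength, coagulating brain can lose signal during continued heating, leaving the core with less gain than nearby tissue. His counts may therefore omit destroyed tissue and include merely warm tissue. Before regressing, he should average relative change in focus-centered ellipsoidal shells and fit A(1 − exp(−t/τ)) to sonication frames. The outermost shell with a real but interrupted rise (try R² < 0.95) brackets the volume: evaluate (4/3)πhr³ at both its radii, with h the focal length-to-width ratio. Because results vary among labs, he must confirm histologically that this holds in his mice.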